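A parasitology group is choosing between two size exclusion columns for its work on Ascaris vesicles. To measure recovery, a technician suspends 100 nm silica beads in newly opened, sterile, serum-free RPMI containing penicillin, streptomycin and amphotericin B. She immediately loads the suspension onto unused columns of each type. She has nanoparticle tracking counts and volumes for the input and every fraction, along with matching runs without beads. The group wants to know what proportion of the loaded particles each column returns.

A particle count includes every detectable object in the liquid, so it measures the intended particles only when other contributions are absent or can be subtracted. Write the count as target particles plus background plus microbes.

The last term matters when medium has housed intestinal worms. They can bring mycoplasma that survives these three drugs, goes unseen by routine plating and endotoxin assays, and elutes with vesicles. Worm-free medium cannot correct for organisms that came with the worms. Those cultures need ciprofloxacin in the wash and at every medium change, together with mycoplasma testing of each harvest.

This medium came from a new sterile bottle, received manufactured beads and went directly onto unused columns. It never held an animal and was never incubated. The microbial term drops out, and ordinary background subtraction gives the answer.

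1. Multiply each reading by its dilution factor, using measurements made with the same instrument settings.
2. Subtract the concentration in bead-free input from that in the bead suspension. Multiply by the volume loaded to obtain the number of beads applied, L.
3. For each fraction, subtract the concentration in the corresponding blank fraction and multiply by the fraction volume. This removes particles contributed by the medium or shed by the resin.
4. Add these numbers across the fractions that would normally be pooled for vesicles. Call the total R.
5. Calculate percentage recovery as 100 × R / L.
6. Repeat the runs for both column types, and judge the difference between their means against the variation among repeats.

The technician can report these recoveries with no additional antibiotic or microbial assay. She should label them as bead recoveries, because silica and biological membranes may stick to a column to different degrees.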